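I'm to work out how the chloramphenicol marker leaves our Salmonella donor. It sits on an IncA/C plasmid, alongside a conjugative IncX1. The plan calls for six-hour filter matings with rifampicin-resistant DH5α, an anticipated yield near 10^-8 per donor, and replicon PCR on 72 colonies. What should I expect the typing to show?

All my evidence about an infrequent event would come through one host. When so few cells succeed, selection can bring up assorted rearranged molecules, and different hosts may return different assortments, for reasons still unknown.

So I might well see 72 matching colonies, perhaps all with both replicons, perhaps all with IncX1 alone. I can't predict which. Either would tempt me to write that the marker has one way out, when I would only have shown what DH5α yields. Picking more colonies wouldn't help.

The recipient itself can determine the product, and being recA⁻ doesn't make it neutral. Since other groups have had mixed results, I'll find out whether that applies here. I'll reassign the 72 as 24 each from DH5α, HB101 and E. coli B, all counterselectable and all mated with the same four independent donor cultures. I'll score the marker and both replicons strain by strain, and run digests beside the donor's plasmids. Then I'll transform each product into one plasmid-free host and mate it into a common recipient and its first recipient. Much higher transfer would suggest that rearrangement was the original bottleneck.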